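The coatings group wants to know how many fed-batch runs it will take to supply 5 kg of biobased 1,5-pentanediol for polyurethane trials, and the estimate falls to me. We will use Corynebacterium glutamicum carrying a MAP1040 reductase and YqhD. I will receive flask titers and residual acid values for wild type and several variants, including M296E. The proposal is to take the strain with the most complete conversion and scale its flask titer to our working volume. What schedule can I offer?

Flask results do not reliably order these strains for a fermenter. M296E, at about a tenth of wild-type efficiency, leaves acid and looks average in flasks, yet in batch it gives some 1.5 times the diol and twice the biomass, with the acid gone. Lower buildup of toxic aldehyde is a better candidate for the cause than relief of ATP and NADPH demand, though either could do it. The flasks may miss this through low flux or through scatter. The proposal risks basing my whole schedule on the wrong strain.

First, I will retain variants whose flask titers overlap wild type, whatever acid they leave. M296E is my slow candidate. To place others, I can obtain kcat/Km from NADPH oxidation at 340 nm and 30 °C. Each 1 mL assay needs 100 mM HEPES at pH 7.5, 10 mM MgCl2, 0.5 mM ATP, 0.1 mM NADPH, 50–100 µg purified enzyme and 5–200 mM 5-hydroxyvaleric acid.

Second, I will run two batches each of wild type, wild type driven by a weaker promoter, and M296E, sampling diol, acid, biomass and chemically trapped aldehyde throughout. If both low-activity strains prevail, a set spanning several activities is worth trying next. If neither does, I will stay with the faster enzyme and examine the downstream step.

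Third, I need fed-batch confirmation. I cannot simply carry the batch gain into my forecast, because with YqhD the M296E lead narrows during feeding and the culture stalls with acid accumulating. Substituting GOX1801 clears that acid and roughly doubles fed-batch titer, so I will start that construct now.

Finally, the number of runs is 5,000 g divided by the product of measured fed-batch titer in g/L, harvest volume in liters and fractional purification recovery, rounded up.

I will give the coatings group dates for the strain comparison now, and commit to a run count once I have the fed-batch titer.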